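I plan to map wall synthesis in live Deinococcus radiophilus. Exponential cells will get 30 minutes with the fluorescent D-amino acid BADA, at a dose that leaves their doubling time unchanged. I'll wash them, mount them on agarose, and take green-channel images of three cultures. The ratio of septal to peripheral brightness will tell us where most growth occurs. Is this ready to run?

Toxicity is the usual objection, but your unchanged doubling time answers it. I'm more concerned about translating brightness directly into activity. That works only if the probe is incorporated comparably in the regions being compared. Otherwise a busy site can look idle.

In the related D. radiodurans, a pulse like yours labels the outer wall and leaves septa essentially dark, although they grow. Nobody knows why, so for your species this is only a suspicion. If it holds, your ratio would wrongly credit nearly all growth to the periphery.

Run a pilot first. Add 15 µM Nile Red, a membrane stain, for the last 15 minutes of the pulse, wash, and inspect each channel separately. Look for septa that are red but lack green. If you find them, drop the ratio and use the contrast for a chase, provided the BADA stays where it was incorporated. Measure green and red-only wall lengths at the same division stage, immediately and one doubling later, excluding newly built septa. Whichever region lengthens is growing.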